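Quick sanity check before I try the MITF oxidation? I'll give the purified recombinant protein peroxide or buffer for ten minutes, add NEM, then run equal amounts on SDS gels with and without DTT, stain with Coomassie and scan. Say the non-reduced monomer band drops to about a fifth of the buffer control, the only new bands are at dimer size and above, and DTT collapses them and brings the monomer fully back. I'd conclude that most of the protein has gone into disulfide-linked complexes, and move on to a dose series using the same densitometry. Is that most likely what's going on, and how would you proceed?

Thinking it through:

Loss of a monomer band could reflect precipitation, cleavage or altered staining, but full recovery with DTT from equal loads argues against permanent loss. It also excludes much contribution from irreversible crosslinks such as dityrosine. An intramolecular disulfide would usually shift the protein to a position near the monomer, whereas the only new bands are at dimer size and above. MITF dimerizes through its leucine zipper, but that association should come apart in SDS, as the buffer control would confirm.

The complexes are therefore probably disulfide-linked, and the remaining issue is when the bonds form. NEM blocks thiols without removing peroxide, and heating in SDS exposes buried cysteines while oxidant is still present. However, NEM reacts with ordinary thiols far faster than peroxide does, so a generous excess should largely prevent this. The protection could weaken if reductant in the storage buffer consumes the NEM, or at the highest peroxide doses. NEM can also modify amines, but it has only one reactive double bond and would not create DTT-reversible bridges. Adding catalase would bring its own problem, since its subunit runs near full-length MITF.

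For quantification, large complexes may smear or fail to enter the gel, so the remaining monomer is the better measure. A fall to a fifth is large enough that modest Coomassie nonlinearity would not overturn the word most.

The proposed reading is very likely correct for the purified protein under these conditions. Proceed to the dose series with the same monomer densitometry, including one sample given NEM before the highest peroxide dose. If that sample stays monomeric, crosslinking during sample preparation is unlikely to explain the result.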